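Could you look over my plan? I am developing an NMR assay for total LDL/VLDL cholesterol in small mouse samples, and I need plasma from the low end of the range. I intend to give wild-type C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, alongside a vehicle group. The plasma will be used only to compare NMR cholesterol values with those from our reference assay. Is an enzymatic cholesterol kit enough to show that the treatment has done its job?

Yes, the kit is enough. Cholesterol becomes a misleading check when 4APP is used to remove oxidized LDL. The mouse keeps oxidizing the particles that remain, so half as much LDL can be about twice as oxidized, leaving the total exposure unchanged. An experiment on that exposure needs oxidized LDL measured per mL of plasma.

Your plasma will be used only to compare cholesterol values. The quantity you need to lower is the one the kit measures, so go ahead as planned.

1. Decide what concentration range the NMR assay must cover, and write down how low the treated samples need to be.
2. Randomize mice of matched age and sex to drug or vehicle. Dose them under your approved protocol, and monitor weight and condition, since blocking lipoprotein secretion causes fat to accumulate in the liver.
3. Collect blood at the same interval after the last dose, with the same feeding conditions for both groups. Use a tube type that suits both assays.
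4. Separate the plasma promptly and divide each sample into two aliquots. Store them identically and avoid repeated freezing and thawing.
5. Separate the LDL/VLDL fraction from HDL in one aliquot according to the kit instructions. Measure cholesterol in duplicate against a standard curve, checking that the lowest samples are above the limit of quantification.
6. Divide each treated value by the vehicle mean. Accept the treatment if the fall exceeds assay error and normal variation among vehicle mice, and if the samples reach your target range.
7. Run the second aliquots by NMR, and plot the difference between the NMR and reference values against their mean to look for bias at low concentrations.

You can then describe the samples as having reduced LDL/VLDL cholesterol. Oxidation measurements would not change any decision in this work.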